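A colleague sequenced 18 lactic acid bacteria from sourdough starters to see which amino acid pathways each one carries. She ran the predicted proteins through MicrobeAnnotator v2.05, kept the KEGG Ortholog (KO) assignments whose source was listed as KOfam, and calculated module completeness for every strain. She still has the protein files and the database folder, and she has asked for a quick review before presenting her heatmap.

The heatmap needs recalculating, because the KOfam label does not guarantee that a hit passed any test. Some profiles were built from too few sequences to have a bit score threshold, and this version accepts every match to them, regardless of score or e-value. Such matches can fill steps that a strain lacks.

She should first find all KOs with no numeric threshold in her database's profile metadata and delete them from every strain. To restore one, she must score its profile against the sequences that built it and require her hit to reach the lowest score. Otherwise, modules depending on it are unassessed.

Hits that meet existing thresholds stay. Those thresholds can miss divergent homologs, so she should then examine unfiltered results for each unannotated protein. Among hits with e-values at most 1e-5 and scores at least half the threshold, a KO is accepted only if no other KO appears.

She can then redraw the heatmap from each protein's accepted hit with the lowest e-value, and see which cells changed.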